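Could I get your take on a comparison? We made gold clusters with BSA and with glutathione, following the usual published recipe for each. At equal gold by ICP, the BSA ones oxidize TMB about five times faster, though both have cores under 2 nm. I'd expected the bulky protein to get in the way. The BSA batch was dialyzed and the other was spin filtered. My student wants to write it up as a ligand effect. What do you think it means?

The difference is plausible, but I wouldn't call it a ligand effect yet. My best bet is synthesis pH. The usual BSA synthesis is strongly alkaline at 37 °C, while the glutathione one is acidic and hot. Glutathione clusters grown in base can be active enough to erase or reverse your gap. The reason is uncertain, but may involve oxidation state or ligand bonding, which "under 2 nm" doesn't capture.

The BSA clusters may also have more accessible gold or a different atom count. Glutathione is small, but it caps the surface densely with gold thiolate. BSA wraps a cluster loosely enough to admit small substrates and may also concentrate TMB nearby. The cleanup differs too, and leftover glutathione suppresses color by reducing oxidized TMB.

First, make another glutathione batch, adding NaOH to about pH 10 before heating. Put all three through identical purification and reassay at equal gold and the same acidic pH. Include BSA taken through the synthesis without gold, and add the original glutathione batch's last filtrate to the BSA clusters to check for inhibition. If the gap survives in three independent batches, compare initial rates across TMB and peroxide concentrations, and check oxidation state by XPS.

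For a more direct test, treat the BSA clusters with glutathione, remove the excess, and see whether activity falls without the cores being etched. Until then, your student can fairly report that the BSA preparation is five times more active per unit gold under these conditions.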